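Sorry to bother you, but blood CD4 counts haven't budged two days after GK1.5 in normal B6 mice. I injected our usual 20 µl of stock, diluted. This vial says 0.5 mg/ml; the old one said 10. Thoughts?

It looks like a 20-fold underdose: 20 µl of the old stock gave 200 µg, whereas this vial gave 10 µg.

1. Check the label before injecting more. A 0.5 mg/ml vial is usually a staining reagent containing azide, so don't simply scale up to 400 µl. If it contains azide, check the mice and tell your vet, although harm from 20 µl is unlikely.
2. Redose with 200 µg of unconjugated, azide-free, low-endotoxin GK1.5 intraperitoneally, and time the experiment from that dose.
3. Bleed two or three days later, expecting over 95% depletion. Stain with RM4-4, since injected GK1.5 masks both GK1.5 and RM4-5 staining.

If counts still hold, try another lot. Writing the protocol dose in micrograms will prevent this easy slip next time.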